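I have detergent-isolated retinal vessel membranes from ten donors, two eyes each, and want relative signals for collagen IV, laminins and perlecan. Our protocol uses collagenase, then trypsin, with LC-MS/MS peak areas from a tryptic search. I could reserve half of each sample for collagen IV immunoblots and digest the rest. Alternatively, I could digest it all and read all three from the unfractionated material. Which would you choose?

Your first option provides a detour around a step that damages the analyte. Before taking any such detour, ask whether the damage really removes the signal. When something is abundant, a durable fraction can be ample. Histologists meet this with strong fluorescent reporters, which can remain visible after formalin and paraffin, probably because only some molecules need survive, making days of antibody staining unnecessary.

Your durable fraction is probably the NC1 domain at the end of each collagen IV chain, which resists collagenase and yields tryptic peptides. Sequence coverage may be poor while peak area is large. Splitting would spend half your scarce tissue on a signal that you already get.

Take the second option. In the whole digest, collagen IV remains a leading component, at roughly 13–21% of matrix peak area. Give the membranes 50 units of collagenase in 200 µL for 24 hours at 37°C, then reduce, alkylate and add trypsin overnight. Check that nothing insoluble is left, and desalt everything. Use an α1:α2 ratio near 2:1 as a rough check, and report signal shares, since true collagen content could still be higher.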